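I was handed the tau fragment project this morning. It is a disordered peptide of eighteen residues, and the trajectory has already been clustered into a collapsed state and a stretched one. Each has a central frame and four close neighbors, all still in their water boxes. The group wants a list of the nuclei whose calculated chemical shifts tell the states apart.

My instinct is to keep the hydration shell, since amide protons come out too low without it. But I need differences, and a steady bias drops out of those. Five accidental water arrangements won't drop out. They could widen each state's spread until hardly anything separates.

So I'll relax the frames with PM7 in frozen water shells and then strip every water. UCBShift-X, SPARTA+ and PPM go first, because they cost little and may discriminate better than DFT. For wider coverage I'll run GIAO at ωB97X-D3/cc-pVDZ in COSMO water.

For each nucleus I'll divide the absolute gap between state means by the square root of the average of the two variances. Anything above 3.29 makes my list, preferably with several methods agreeing. I can't preselect by atom type, and I expect most nuclei to fail. Amides that gain an internal hydrogen bond on collapse get a warning, since their bias may change.

Experience elsewhere is mixed, so I'll also run a few residues with their waters and see whether the spread really grows.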